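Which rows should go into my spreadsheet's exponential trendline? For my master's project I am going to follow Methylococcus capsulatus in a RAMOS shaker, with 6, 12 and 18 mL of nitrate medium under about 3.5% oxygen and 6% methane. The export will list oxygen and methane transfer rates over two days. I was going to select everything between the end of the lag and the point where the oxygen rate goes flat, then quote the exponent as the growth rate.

That selection will underestimate it. On such oxygen-poor gas, this organism's oxygen transfer rate (OTR) starts easing off some six to nine hours before going flat, for reasons still unsettled. Add a column for ln(OTR), plot it against time, and find where the first straight climb ends. Exponential growth ends there too. Your three volumes also test the plateau: it reflects oxygen transfer if fuller flasks settle lower, near their calculated oxygen capacities, with methane capacity to spare. Fit only the rows in that first straight climb.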